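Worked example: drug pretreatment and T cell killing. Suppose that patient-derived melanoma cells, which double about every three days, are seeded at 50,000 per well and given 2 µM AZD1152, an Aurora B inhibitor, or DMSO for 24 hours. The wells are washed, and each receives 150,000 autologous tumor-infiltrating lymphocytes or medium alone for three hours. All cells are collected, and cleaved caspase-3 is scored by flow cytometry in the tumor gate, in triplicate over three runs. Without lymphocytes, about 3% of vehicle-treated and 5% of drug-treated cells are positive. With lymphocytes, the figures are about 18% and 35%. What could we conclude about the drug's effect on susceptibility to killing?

Let's first take out the death that happens without lymphocytes. For vehicle, we have (18 − 3)/97, or about 15% of the available cells. For drug, we have (35 − 5)/95, or about 32%. That is a doubling, and the drug's own two-point contribution comes nowhere near explaining it.

Now we should ask whether the lymphocytes faced equal numbers of targets, since Aurora B inhibition blocks cell division. With a three-day doubling time, vehicle wells grow to roughly 63,000 cells in 24 hours. Even if treated wells stay at 50,000, the effector-to-target ratio only moves from about 2.4 to 3. If killing scaled fully with that ratio, we would go from 15% to about 19%. To reach 32%, treated wells would need roughly half as many targets as controls, which would take substantial cell loss that the low background apoptosis doesn't suggest.

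We might also wonder about drug reaching the lymphocytes. The wells are washed, though, and three hours of killing doesn't depend on lymphocyte division, so carryover is an unlikely source of a twofold boost.

We can therefore conclude that AZD1152 pretreatment makes these melanoma cells more susceptible to lymphocyte-induced apoptosis, by about twofold in this assay, with at most a modest share due to lower target numbers. These data don't tell us whether the cause is better recognition or a lower threshold for apoptosis.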